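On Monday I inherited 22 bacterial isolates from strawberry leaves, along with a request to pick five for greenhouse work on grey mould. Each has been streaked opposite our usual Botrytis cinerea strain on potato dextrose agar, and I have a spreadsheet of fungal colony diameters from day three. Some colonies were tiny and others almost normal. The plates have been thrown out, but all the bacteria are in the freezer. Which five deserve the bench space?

I could sort the spreadsheet, but a diameter only tells me how far the fungus got. A tiny colony may be waiting unharmed, while a wide one may have spread and then been lysed. Sorting could cost me most of the killers. I need to see whether the mould grows again away from the bacteria, which means new plates.

I will pair each isolate with two Botrytis strains, in triplicate, since killing one strain does not promise killing another. Alongside go fungus-only plates and plates with a bacterium known to be non-antagonistic. Even an inactive neighbour can take something like a fifth off the diameter, so that control sets my baseline.

Before the fungus-only colonies touch the rim, I will calculate inhibition as 100 × (C − T)/C, with C the diameter alone and T the diameter in coculture. I will also watch for paling, a hint of lysis that can take a week or more to show.

Then comes the step that matters most. From every plate, including controls and unimpressive pairings, I will move an equal-sized plug of mycelium to fresh agar, always cutting at the same position, clear of the streak. Once control plugs have grown well, vitality is 100 × treated regrowth/control regrowth, leaving out the plug itself. Zero suggests death, and about 100 means any suppression was reversible. I must check that replicates agree and flag plugs that sprout bacteria, because those could still be holding back a living fungus.

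My table will show both scores for each strain. First places go to isolates that stop or sharply cut regrowth of one strain and inhibit the other beyond baseline. Other killers and the best reversible inhibitors fill the rest, as there is no validated weighting.

After identity and safety checks, both kinds go to the greenhouse, ideally against mixed natural inoculum. Killers are not proven to protect plants better, and my plates cannot reveal induced host resistance.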